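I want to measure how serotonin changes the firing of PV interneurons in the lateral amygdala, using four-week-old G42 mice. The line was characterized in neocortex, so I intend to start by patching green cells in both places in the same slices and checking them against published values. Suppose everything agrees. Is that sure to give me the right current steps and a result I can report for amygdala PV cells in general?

I am asking two things, and agreement would settle only the current steps.

The check is worth doing. In young mice, G42 cells are fast-spiking in neocortex but have high resistance, broad spikes and strong adaptation in anterior piriform cortex and the endopiriform area. That makes the amygdala a risk to test. I'll take about five cells per region and compare input resistance, spike width and maximum rate. If both sets are off, I'll look at my technique, the animals' age and the line. If only the amygdala differs, I'll build the steps from my own numbers and stain for PV. If both match, I can use published values.

But could a small subset fire just as expected? Yes. The somatostatin reporter GIN keeps its regular spiking in piriform cortex, although roughly two-thirds of SST-Cre cells in layer 3 there are fast-spiking. A line can pass my check and still misrepresent its class.

So even with a match, I'll compare density and firing with amygdala PV-Cre cells before I write "PV interneurons" in a conclusion.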